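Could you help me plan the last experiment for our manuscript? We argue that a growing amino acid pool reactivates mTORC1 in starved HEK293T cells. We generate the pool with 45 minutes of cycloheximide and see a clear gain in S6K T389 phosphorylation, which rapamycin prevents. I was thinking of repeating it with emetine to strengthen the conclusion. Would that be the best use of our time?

Spend the time on direct amino acid add-back. Both drugs prevent renewal of NPRL2, a GATOR1 subunit that helps silence mTORC1 during starvation, and rapamycin would erase the signal whichever mechanism produced it. At a half-life of about 15 minutes, your treatment would leave an eighth. That estimate applies to tagged, overexpressed NPRL2, and its contribution to activation remains unproven.

1. Remove amino acids for 50 minutes, with any serum dialyzed.
2. Replenish them, including glutamine, to standard medium levels from a warm, pH-neutral stock. Leave glucose and serum alone.
3. Harvest at 10 minutes and compare phospho-T389 over total S6K with starved, mock-treated dishes.

To interpret the cycloheximide panel, sample drug and vehicle at 0, 5, 10, 15 and 30 minutes for amino acids, phosphorylation and NPRL2, using an endogenous tag or a knockdown-validated antibody. You need the first two to climb while NPRL2 is intact, and even that leaves REDD1 loss possible. Otherwise, present that panel only as an effect of inhibiting translation.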